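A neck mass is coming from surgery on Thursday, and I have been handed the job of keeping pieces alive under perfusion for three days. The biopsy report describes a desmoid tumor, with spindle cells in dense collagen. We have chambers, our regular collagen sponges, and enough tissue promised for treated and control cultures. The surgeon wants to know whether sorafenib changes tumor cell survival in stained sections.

My first question is whether the cells I care about will stay in the pieces under flow. Had this mass been a lymph node, I would have dropped the sponges and used 0.5% agarose. Lymphocytes drift out of sponge-mounted lymphoid tissue, probably because little holds them there, and viability declines too.

But the report says desmoid. These are adherent, fibroblast-like cells enclosed in their own dense matrix, and they are the only population I am asked to score. I have no reason to expect them to rinse away, and agarose's advantage in lymphoid tissue doesn't establish one here. The regular sponge sandwich is the sensible choice.

On Thursday I'll cut evenly sized cubes and fix several immediately for a baseline. The others go between sponges, split between sorafenib and vehicle, with identical medium volumes and our normal pump program. After three days I'll section them all and score dying tumor cells with the labels hidden. Comparing vehicle with baseline will show how well the culture held up, and comparing drug with vehicle will answer the surgeon.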